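Reading quickly, I'd take a dark cell in a culture carrying a fluorescent reporter virus to be uninfected. It may be among the most heavily infected, since fused, dying cells lose their fluorescence while some stay attached. They have to be found by their clustered nuclei.

Fungal spores set a similar trap. Those that take little wall dye are assumed to be inside airway cells, but external spores can also stain poorly, probably because stalled germination leaves less wall to stain. For the infected cells, and probably for the spores, being badly affected makes them test negative.

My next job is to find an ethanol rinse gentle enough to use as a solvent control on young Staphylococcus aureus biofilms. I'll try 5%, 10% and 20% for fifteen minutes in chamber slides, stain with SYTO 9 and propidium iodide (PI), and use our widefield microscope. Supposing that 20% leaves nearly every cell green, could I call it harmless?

I'd be trusting a negative too, when injury itself can produce one. PI corresponds to the viral reporter or the wall dye, and a bacterium drained of nucleic acids would give it nothing to bind. I could end up approving a damaging solvent.

Unlike the dark infected cells, mine would look positively healthy. SYTO 9 also binds something unidentified at the cell's edge, and PI doesn't dislodge it, so apparently empty cells can form rings that blur into live-looking dots. Barring much extracellular PI, green only caps survival, and red gives the least damage there could be.

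Other labs' experience varies, so I'll check treated, untreated and killed samples by structured illumination, counting hollow green cells as damaged. I'll accept 20% only if both the intact fraction and colony counts match the untreated biofilms.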